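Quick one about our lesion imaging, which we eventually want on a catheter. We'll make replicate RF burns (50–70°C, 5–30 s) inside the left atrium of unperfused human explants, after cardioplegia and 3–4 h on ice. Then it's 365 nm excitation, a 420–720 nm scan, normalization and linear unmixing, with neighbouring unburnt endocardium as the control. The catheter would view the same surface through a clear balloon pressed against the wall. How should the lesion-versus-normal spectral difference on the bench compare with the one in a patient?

It should look much the same in a patient, although absolute brightness will differ. Left atrial endocardium is a thick, nearly avascular layer of collagen and elastin that supplies most of the fluorescence at 365 nm. Lesions show largely because the coagulated muscle underneath scatters that light back differently, and heating causes that change in either setting.

The missing circulation would matter if it put much haemoglobin in the light path, but your balloon displaces the cavity blood. Blood within the wall is only roughly 5–10% of the muscle volume and lies below the fluorescent layer, where your explants retain myoglobin absorbing at similar wavelengths. Normalized against neighbouring tissue, the bench contrast should carry over.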